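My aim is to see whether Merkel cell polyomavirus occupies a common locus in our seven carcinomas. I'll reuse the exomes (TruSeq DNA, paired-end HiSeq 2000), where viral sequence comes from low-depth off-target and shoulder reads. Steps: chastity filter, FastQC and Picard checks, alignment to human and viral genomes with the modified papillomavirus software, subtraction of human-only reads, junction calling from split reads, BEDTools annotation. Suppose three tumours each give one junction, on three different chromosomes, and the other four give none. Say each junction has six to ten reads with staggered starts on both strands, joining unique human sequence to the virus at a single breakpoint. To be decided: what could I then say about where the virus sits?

I'd first weigh whether those junctions could be library chimeras or misalignments. A chance ligation gives one molecule, whose PCR copies share the same ends. Six to ten staggered reads on both strands require several independent molecules with an identical breakpoint, which random chimeras are very unlikely to supply. Unique human flanks also make misalignment unlikely.

Sensitivity is the tighter limit. Off-target depth is roughly 0.1 to 2-fold, compared with tens to a hundredfold on target, so many real junctions would yield one read or none. Your better-supported ones could readily lie on capture shoulders or in locally amplified DNA. The same patchiness explains finding only one end of each insertion.

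You could therefore say that the virus is integrated at three different loci in three tumours, which argues against a single site common to all seven and fits this virus's usual tumour-specific integration. Report the coordinates and nearby genes. The other four have undetermined sites and cannot be called virus-negative or unintegrated from these data, nor can you exclude additional insertions or a site shared by a subset. Junction PCR with Sanger sequencing would confirm the three, while viral PCR followed by viral capture sequencing would address the rest.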